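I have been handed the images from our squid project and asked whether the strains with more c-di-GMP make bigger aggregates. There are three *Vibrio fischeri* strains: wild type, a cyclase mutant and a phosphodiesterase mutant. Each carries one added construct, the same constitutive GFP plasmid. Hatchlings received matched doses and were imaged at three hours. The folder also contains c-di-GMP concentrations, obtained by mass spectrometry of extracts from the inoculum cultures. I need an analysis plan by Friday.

My first question is whether the labeling could have changed one strain more than the others. That can happen when cells carry a c-di-GMP biosensor whose expression rises with the signal. The strain that induces it most may form small, loose groups in the animal, even though the sensor behaves well in culture. Neither its sizes nor its sensor readings would then be usable, and I would need separate animals with a plain constitutive label.

These strains already have that plain label and nothing else. GFP expression is not coupled to c-di-GMP, and the chemistry was done on extracts. I can take sizes straight from these images, with no extra strains or animals.

1. I will confirm that the acquisition settings match, then hide the strain names.
2. I will subtract background and outline aggregates in the GFP channel, using one threshold rule and one minimum size throughout. I will check a sample of outlines by eye.
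3. I will record aggregate number and area for every squid. Animals without aggregates stay in, with zero count and zero total area, because dropping them would flatter a strain that rarely aggregates.
4. I will compare strains with the animal as the replicate, accounting for clutch or experimental day. Sizes vary widely, so I will show every animal and give confidence intervals.
5. I will set those results beside the mass spectrometry values, labeled as levels in the inoculum cultures, since that is where they were measured.

Friday's figure will show aggregation in one panel and culture c-di-GMP in the other. Whatever ranking emerges, I can report it as a comparison of the strains, with the usual sampling uncertainty.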